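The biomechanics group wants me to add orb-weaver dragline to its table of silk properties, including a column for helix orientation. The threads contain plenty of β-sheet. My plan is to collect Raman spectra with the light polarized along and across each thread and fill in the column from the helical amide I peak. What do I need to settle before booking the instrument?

The spectral window matters most. If I save only amide I and find no polarization, I cannot tell disorder from an ordered arrangement that happens to give zero. Recluse ribbon silk is known to combine an unpolarized helical amide I band with other helix-associated bands that are clearly polarized, for reasons still unsettled. Dragline may have different helices and overlaps, so I should look for that pattern without assuming it.

I will therefore collect 1150–1750 cm⁻¹ on several threads, keeping the analyzer parallel to the laser polarization in both orientations. Each pair of spectra gets shared peak positions, widths and shapes. From the heights I need P = (I∥ − I⊥)/(I∥ + I⊥) at 1266 and 1416 cm⁻¹ as well as 1658 cm⁻¹. Any polarization that hinges on the count or widths of nearby peaks is inconclusive.

Clear polarization at 1658 cm⁻¹ can go into the table as alignment. Polarization confined to the other two goes in as unresolved. I will reserve "no detectable helix alignment" for threads where none of the three is polarized.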